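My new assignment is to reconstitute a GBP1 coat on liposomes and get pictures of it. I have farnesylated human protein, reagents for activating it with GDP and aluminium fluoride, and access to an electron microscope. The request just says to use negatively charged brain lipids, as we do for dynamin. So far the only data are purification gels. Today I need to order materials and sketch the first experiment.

"Brain lipids" is too loose a specification. If I order Folch fraction I out of habit, I'll probably get bare vesicles surrounded by discs and stacks, with the farnesyl tails tucked inside the polymers. Negative charge isn't enough, and topping up with phosphatidylserine or PI(4,5)P2 won't fix it. I'll order brain polar lipid extract, keeping Folch plus 25% cholesterol as a fallback. This preference hasn't held uniformly across labs, so my own lot needs testing.

I'll start at 10 µM protein and 0.5 mg/ml lipid in magnesium buffer, then give it 10–15 minutes at room temperature with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF.

Spinning would bring down either product. Instead, I'll check whether activation increases FRET from Alexa Fluor 488 near the protein's C-terminus to 0.5% rhodamine-PE in the bilayer.

Then I'll stain a tenfold dilution beside a liposome-free control. I want a fringe roughly 28 nm deep tracing each vesicle. Separate hubbed circles around 59 nm across go down in my notebook as polymers.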